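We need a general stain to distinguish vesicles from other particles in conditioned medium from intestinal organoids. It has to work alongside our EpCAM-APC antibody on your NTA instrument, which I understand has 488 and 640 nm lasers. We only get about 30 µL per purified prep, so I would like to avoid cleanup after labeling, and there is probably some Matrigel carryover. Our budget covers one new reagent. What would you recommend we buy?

I'd buy MemGlow 488. It is largely quenched in water and lights up in membranes, so it can usually be used without cleanup, and its emission is well separated from APC. It should also label Matrigel proteins much less than an amine-reactive dye would. Like other lipid stains, it can label lipoproteins, so describe the positives as membrane particles.

For a first run, I'd do the following:

1. Pool a little material for optimization and count it by scatter. Use 2 to 3 µL per stain if that gives enough particles after dilution to the cell volume.
2. Try 20, 60 and 200 nM dye in 10 µL reactions for 20 to 30 minutes at room temperature in the dark. Prepare working dilutions fresh.
3. Dilute in filtered PBS immediately before reading, ideally at least 100-fold. Choose the lowest dye concentration at which counts plateau.
4. Run dye-only and antibody-only controls, plus medium from cell-free Matrigel domes taken through your purification. This last control matters most and costs no sample. Check that 0.1% Triton X-100 removes the positives too.
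5. Spin the antibody to remove aggregates, incubate it with the sample for 30 to 60 minutes, then add dye. Compare with single stains to catch interference, and record 640 first because APC bleaches readily.

CellMask Green is a reasonable alternative if you can borrow some, though free dye background may need more attention. Calcein AM is better if lipoproteins from serum-containing supplements dominate, because it requires esterase activity inside an intact membrane, but it is dim and misses many small vesicles. I'd skip PKH67, which forms vesicle-sized aggregates, and CFSE, which usually needs cleanup.

Before ordering, confirm that the instrument has fluorescence filters for both lasers and supports colocalization. Without colocalization, you will get separate membrane and EpCAM counts. Express EpCAM relative to membrane-positive particles, since variable Matrigel carryover will distort the scatter total.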